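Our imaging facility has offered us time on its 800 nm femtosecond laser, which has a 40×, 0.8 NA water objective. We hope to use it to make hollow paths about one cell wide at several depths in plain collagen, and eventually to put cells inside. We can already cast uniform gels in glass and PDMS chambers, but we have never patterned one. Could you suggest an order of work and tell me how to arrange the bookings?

Book the laser for the day after casting. This matters most, because each path is opened by an expanding bubble, and collagen that has only just gelled loses the opening when the bubble shrinks away.

On the first day, coat the chambers with aminosilane, then glutaraldehyde, to anchor the gel. Set the collagen, including spares, and rest it fully hydrated for about 24 hours. This timing has only qualitative backing, for rat-tail collagen at 4 mg/ml. For another recipe or a shorter rest, compare identical paths across gel ages.

On the second day, start at 1.2–1.4 W on a spare and slow the scan until fine tracks give way to lumens of around 8–10 µm. The threshold may lie near 2 × 10⁵ J/cm², but find your own for every layer, since deeper paths come out narrower.

After patterning, allow up to two hours for the gas to vanish, as earlier images can mislead. Reserve the confocal for reflectance cross-sections at that point, and add cells only after 0.5 µm fluorescent beads have flowed through.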